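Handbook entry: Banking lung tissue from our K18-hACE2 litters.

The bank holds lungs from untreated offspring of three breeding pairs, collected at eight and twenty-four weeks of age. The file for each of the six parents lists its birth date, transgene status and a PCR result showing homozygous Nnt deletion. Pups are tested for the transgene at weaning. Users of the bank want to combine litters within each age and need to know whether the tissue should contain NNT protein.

Nnt status is uncertain when K18-hACE2 mice come with only a supplier's label or a backcrossing history. The line has SJL/J ancestry, and intact Nnt can persist even in Jackson stock, so such animals need individual testing. Here, every parent is a verified deletion homozygote and has no intact allele to pass on. Bank these litters in the ordinary way.

1. Write the dam and sire on each sample record, because their results establish the pup's genotype.
2. Enter each pup as homozygous for the Nnt deletion without a further assay, because it inherited a deleted copy from each parent.
3. Copy the breeding history into its own field. Sharing this deletion with C57BL/6J does not establish the origin of the rest of the genome.
4. Combine litters within each age as planned, with the usual attention to sex and litter. Nnt needs no covariate because it does not vary.
5. Tell users to expect no full-length NNT at either age, since neither inherited copy can encode it.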